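Detecting small clips from histone H1 by DNA-activated SPRTN

With purified proteins at 150 mM NaCl, blunt DNA duplexes of 20 or 23 bp activate the full-length protease SPRTN to release a peptide of about 2 kDa from the dye-labelled C-terminus of histone H1, its preferred end. Single strands also give larger labelled fragments, and a duplex with a 3-nucleotide overhang drives faster cleavage than either. When testing whether a DNA activates SPRTN, count even the smallest product as cleavage.

Such a clip moves a C-terminal dye onto the peptide, while an internal or N-terminal dye stays on the large remainder. If that remainder runs with intact H1, those labels or a western blot could make an activator look inactive, although this has not been shown. A negative result may also be real, since circular duplex DNA does not activate H1 cleavage at this salt concentration. Duplexes can also make SPRTN cut itself, so score that separately.

A workable readout, though not a proven better one, is Cy5 on a cysteine introduced at H1's C-terminus. Remove free dye by size exclusion and buffer exchange. Incubate 2 µM SPRTN, 1 µM labelled H1 and 2.7 µM DNA in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP at 30°C, sampling over two hours. Include no-DNA and inactive-enzyme controls, and purify annealed duplexes to exclude leftover single strands.

Use an SDS gel that retains 2 kDa peptides, with Tris-Tricine as the first to try. Keep the front on the gel and scan the whole lane for fluorescence before staining. Score activation when product accumulates above the controls. For rates, divide full-length fluorescence by its time-zero value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant.

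Whether the same clipping occurs with longer linear duplexes, with unlabelled H1 or in cells is not established. Your usual readout is appropriate when the products you need to see separate clearly from intact H1.

To check yours, digest C-terminally labelled H1 with no DNA, your duplex or an overhang duplex, reading each by fluorescence and your usual method. If only fluorescence shows your duplex working, switch. If your method shows it, keep it. If neither does, call the duplex inactive toward H1 here, unless the overhang also fails; then troubleshoot enzyme and gel.

If you cannot run this comparison, use the C-terminal dye and look for the small peptide before calling any DNA inactive toward H1.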